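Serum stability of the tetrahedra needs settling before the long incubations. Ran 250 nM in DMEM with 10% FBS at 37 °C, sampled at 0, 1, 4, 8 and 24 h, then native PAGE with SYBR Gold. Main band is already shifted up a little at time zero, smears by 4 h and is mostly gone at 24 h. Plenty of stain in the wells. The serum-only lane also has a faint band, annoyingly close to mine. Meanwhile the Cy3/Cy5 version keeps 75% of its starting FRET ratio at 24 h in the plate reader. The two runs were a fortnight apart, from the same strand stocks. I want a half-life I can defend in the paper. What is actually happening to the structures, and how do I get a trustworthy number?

Most likely the tetrahedra bind serum protein immediately, then are gradually nicked by nucleases. Binding explains the initial shift and some well staining, so the gel overstates loss. FRET understates it, because damaged structures can hold the dyes together. Different FBS lots or ages could widen the gap.

I'd run both readouts from one incubation, in three independent repeats with freshly thawed FBS from one lot, sampling at 0, 1, 2, 4, 8, 12 and 24 h. Stop each aliquot with about 10 mM EGTA plus proteinase K, digest for 30 minutes at 37 °C and freeze. Check that time zero now runs with the buffer-only control. Scanning Cy5 instead of staining should remove the serum band, which a serum-only lane will confirm.

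If digestion restores the late bands, protein was hiding assembled structures. If it doesn't, the loss is real. A denaturing gel will reveal nicking that native PAGE misses. For FRET, include a fully DNase-digested sample in the same medium, since the ratio never falls to zero.

Fit the native band intensity to an exponential, if it follows one, and report that as the half-life of assembled structures, with a confidence interval and the serum's heat-inactivation status. Extend to 48 h if more than half survives.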